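When injury removes a marker, selecting cells by that marker favours the least injured. In fly larval tissue subjected to prolonged genetic cell killing, a stress reporter seems to respond only in survivors. Dying cells activate it too, but probably lose it as death advances, so the labelled cells tell only part of the story.

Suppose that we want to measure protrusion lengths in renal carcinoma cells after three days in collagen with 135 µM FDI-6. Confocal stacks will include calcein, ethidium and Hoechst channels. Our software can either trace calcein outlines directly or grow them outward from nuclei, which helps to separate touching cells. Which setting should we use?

The second setting admits only cells that keep a marker. Like the fly reporter, Hoechst would select a subset, and its shapes could misrepresent the drug's effect. This treatment can leave about half the cells without visible nuclei, and ethidium may not flag them. The cause is unknown, so a change of timing cannot be assumed to help. Trace the bodies directly.

1. Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst for the last 8 minutes.
2. Segment calcein without nuclear seeds or roundness filters, recording inseparable clusters as colonies.
3. Segment DNA independently and assign it to bodies.
4. Report the fractions with intact, fragmented and undetectable nuclei, and the protrusion lengths for each class.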